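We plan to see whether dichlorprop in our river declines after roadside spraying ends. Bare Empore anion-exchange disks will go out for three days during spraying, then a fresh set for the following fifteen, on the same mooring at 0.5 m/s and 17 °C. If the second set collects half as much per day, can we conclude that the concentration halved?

Your two periods differ in how long the collector has to work. Dividing by time corrects for that only if it stays intact and keeps accumulating at the same pace. Otherwise a change in the instrument passes for a change in the environment.

Your second set would be nearer equilibrium, lowering its daily average even in an unchanged river. Bare disks in these conditions can also start losing their structure after roughly seven days, for no established reason, so you may struggle to process them at all. You couldn't claim any decline.

Keep bare disks for one-to-four-day detection surveys. For this comparison, cover them all with 0.2 µm polyethersulfone membranes, calibrate that assembly, and use equal exposures, such as successive three-day sets. Don't simply cover the fifteen-day set, since half of equilibrium can still arrive in six days.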